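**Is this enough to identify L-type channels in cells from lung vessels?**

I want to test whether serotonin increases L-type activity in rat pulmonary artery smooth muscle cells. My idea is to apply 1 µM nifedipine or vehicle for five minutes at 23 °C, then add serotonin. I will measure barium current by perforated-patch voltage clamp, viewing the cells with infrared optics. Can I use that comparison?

**Accepted answer:** You can. The setting in which this pretreatment misleads is Fura-2 imaging of WI-38 fibroblasts, where nifedipine produces a signal increase of its own under ultraviolet excitation. You will be clamping smooth muscle and reading current with no ultraviolet illumination. Nifedipine is a standard tool for that job.

Make the working solution on the day, shield the reservoir and tubing from light, and match the solvent between groups. Once access resistance is stable, deliver identical depolarising steps at regular intervals. Use the same holding potential throughout, since dihydropyridine block becomes stronger when cells are held at less negative voltages.

Let the block reach a steady level before adding serotonin, and include time-matched runs without serotonin so that you can allow for drift. Divide currents by cell capacitance when comparing groups.

If serotonin enlarges the step-evoked inward current in vehicle and nifedipine removes that extra current, attribute the increase to L-type channels. Go ahead with your five-minute pretreatment.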